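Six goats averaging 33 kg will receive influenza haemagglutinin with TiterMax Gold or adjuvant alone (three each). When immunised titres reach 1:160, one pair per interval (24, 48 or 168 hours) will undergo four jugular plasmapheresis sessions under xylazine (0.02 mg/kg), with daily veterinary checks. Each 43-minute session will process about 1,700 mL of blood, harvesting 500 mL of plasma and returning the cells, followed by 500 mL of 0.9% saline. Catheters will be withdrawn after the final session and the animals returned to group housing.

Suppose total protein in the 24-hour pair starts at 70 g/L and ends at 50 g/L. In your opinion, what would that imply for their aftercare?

Total protein mostly measures albumin and globulins, so I first want to know what that fall could hide. A 33 kg goat has roughly 1.6 L of plasma, making each harvest about 30% of it. Four harvests without replenishment would leave about a quarter of the starting protein. These goats retain 71%, which implies substantial replacement from tissue fluid and synthesis. Sampling just after saline could shift the reading somewhat, but the saline only replaces the volume removed, so I read the loss as real.

Could that replacement conceal exhausted clotting proteins? Fibrinogen is only a few grams per litre and has little reserve outside the circulation, so total protein would look similar whether it was adequate or not. If roughly a third of its deficit recovers each day, I estimate a low point of 40 to 50% of baseline, or about 1 to 1.5 g/L from a typical start. Adjuvant inflammation may raise production, and most other factors turn over faster. Troublesome bleeding generally needs fibrinogen below about 1 g/L or other factors below roughly 30%. I therefore expect less reserve, but enough to seal a compressible jugular puncture.

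I also wonder about oedema. A proportional fall would leave albumin at roughly 21 to 25 g/L, above the 15 or so at which oedema becomes likely.

I would read this as moderate, recoverable protein depletion, compatible with catheter removal and return to the group. I would apply firm pressure, confirm that the sites stay dry and the xylazine has worn off, and provide water and good feed. Daily checks should cover neck swelling, gum colour, appetite and oedema, with protein, albumin and packed cell volume repeated over the following week and no further harvest until recovery. Persistent oozing or a growing haematoma would warrant separation and clotting tests, but 50 g/L alone does not call for plasma.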